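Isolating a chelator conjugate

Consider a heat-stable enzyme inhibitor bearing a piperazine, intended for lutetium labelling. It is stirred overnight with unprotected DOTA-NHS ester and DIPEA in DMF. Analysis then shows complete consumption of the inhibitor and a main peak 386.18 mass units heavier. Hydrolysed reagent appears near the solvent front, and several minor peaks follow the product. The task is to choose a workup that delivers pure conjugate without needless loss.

The choice of workup depends on the leaving group of the active ester. When DOTA is introduced as its p-nitrophenyl ester, late peaks can be conjugate carrying one to three additional nitrophenyl groups, each adding 121.02 to the mass. Immediate chromatography would discard them, so a heat-tolerant mixture containing them is first held at 70 °C for about 3 hours to turn them into product.

The present coupling used the NHS ester. Nothing in the flask supplies a p-nitrophenyl group, so those adducts cannot have formed, and the minor peaks give no reason to apply that treatment. The ordinary workup is correct.

Remove the solvent, dissolve the residue in aqueous acetonitrile and separate it on a C18 column with a water/acetonitrile gradient containing 0.1% TFA. Examine the fractions by LC-MS, paying attention to metal complexes, since free DOTA readily picks up metals from solvents and equipment. Combine those that are at least 95% pure and free of such complexes, then freeze-dry them. Treat the minor peaks as ordinary impurities.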